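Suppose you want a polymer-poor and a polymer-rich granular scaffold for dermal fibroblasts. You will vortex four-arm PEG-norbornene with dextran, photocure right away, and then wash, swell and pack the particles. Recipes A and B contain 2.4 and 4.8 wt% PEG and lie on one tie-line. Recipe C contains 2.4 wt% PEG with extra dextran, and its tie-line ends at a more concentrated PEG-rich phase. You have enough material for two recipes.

Question 1. Will C give a much more polymer-rich pellet than A?

No. Pellet content follows overall PEG, which they share, so expect similar pellets despite their different endpoints.

Question 2. Which pair provides the contrast?

Choose A and B. Content climbs linearly with overall PEG, even along one tie-line, and B should hold roughly one and a half times as much polymer per gram.

Question 3. How should you schedule the curing?

A long pause after vortexing can increase polymer content, so illuminate each tube promptly, after the same short interval.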